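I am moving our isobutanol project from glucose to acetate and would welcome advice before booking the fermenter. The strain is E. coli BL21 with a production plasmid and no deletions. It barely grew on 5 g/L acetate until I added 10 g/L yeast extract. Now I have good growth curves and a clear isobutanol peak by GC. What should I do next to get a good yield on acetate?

Hold off on the fermenter. The extract that rescued growth can also feed isobutanol formation, so your peak might be almost as large with no acetate at all. Check that, but expect to need a new medium, since correcting a number creates no extra product.

1. Switch to well-buffered mineral medium with trace metals, 5 g/L acetate and 0.88 g/L aspartate, given only at inoculation.
2. Include, in mg/L, thiamine 4.5, nicotinic acid 7.5, pantothenate 6.8, pyridoxine 1.75, riboflavin 0.53, biotin 0.075 and folate 0.05.
3. Compare your strain with an ldhA adhE double knockout, which can help even aerobically. Start washed cells at OD600 0.5 and 30°C.
4. Try zero, half, full and double aspartate, each with and without acetate. Calculate net yield as (isobutanol with acetate − isobutanol without) / acetate consumed, and keep the lowest dose that preserves net production.
5. In the fermenter, hold pH near 7 and pulse acetate alone back to 4 g/L.

These conditions were developed for acetoin and butanediol in E. coli W. Isobutanol also comes from pyruvate, but step 4 must establish whether they transfer.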